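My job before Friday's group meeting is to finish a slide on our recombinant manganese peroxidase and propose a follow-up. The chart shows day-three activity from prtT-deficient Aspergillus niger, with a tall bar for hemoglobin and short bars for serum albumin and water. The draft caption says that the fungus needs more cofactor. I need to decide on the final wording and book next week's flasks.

That caption outruns the evidence. Albumin is a poor stand-in for protein generally: soy and milk, which lack heme, can equal hemoglobin even after prtT deletion, while hemin can fail entirely.

I'll book flasks for soy protein at 5 g/L, skim milk at 7.5 g/L, filtered hemoglobin at matching protein doses, and water, with four daily samples. If either heme-free protein matches hemoglobin's same-day gain, the host's own heme suffices. Since other groups' experience varies, I'll also check fresh hemin with and without soy. Meanwhile, the caption will just say, "Hemoglobin increases activity."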